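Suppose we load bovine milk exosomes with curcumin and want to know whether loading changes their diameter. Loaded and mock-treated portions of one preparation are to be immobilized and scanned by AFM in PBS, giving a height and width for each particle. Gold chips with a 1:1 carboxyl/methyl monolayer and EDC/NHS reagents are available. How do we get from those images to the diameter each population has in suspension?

AFM measures only the particles that a surface retains, in the condition in which it holds them. Any calculation inherits both restrictions.

1. Model an attached exosome as a flattened spheroid of height H and width D, measured at half height and corrected for the tip. Its volume is πD²H/6.

2. Set this equal to the volume of a sphere, πd³/6. The estimated diameter in suspension is then d = (D²H)^(1/3).

3. Notice the assumptions. Each particle must keep its volume, and the attached particles must represent the stock. The formula cannot restore missing volume or missing particles.

4. Consider what surfaces actually do. For at least some exosomes, d is about half as large on EDC/NHS-activated carboxyl/methyl gold as on poly-L-lysine/glutaraldehyde mica, and further from the size given by electron microscopy. They are also lower and fewer on gold. Since d already allows for flattening, calculating it cannot remove that gap. Rupture of large particles and preferential retention of small ones are both possible explanations, but neither is established.

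5. It follows that the surface must be chosen before the arithmetic. Treating both groups alike on gold is no guarantee, because the bias need not be equal for loaded and unloaded particles.

6. Cover freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, followed by 100–200 µL of 0.2% glutaraldehyde and finally 15 µL of exosomes. Give each 30 minutes, rinsing with PBS at pH 7.2. Keep the samples submerged and image within 24 hours, for example by tapping with a 0.12 N/m cantilever.

7. Calculate d for every particle. Height alone will not do, since even on mica it is only around two-thirds of the width.

For the curcumin question, mount both groups on the coated mica and compare their distributions of d across independent loadings.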